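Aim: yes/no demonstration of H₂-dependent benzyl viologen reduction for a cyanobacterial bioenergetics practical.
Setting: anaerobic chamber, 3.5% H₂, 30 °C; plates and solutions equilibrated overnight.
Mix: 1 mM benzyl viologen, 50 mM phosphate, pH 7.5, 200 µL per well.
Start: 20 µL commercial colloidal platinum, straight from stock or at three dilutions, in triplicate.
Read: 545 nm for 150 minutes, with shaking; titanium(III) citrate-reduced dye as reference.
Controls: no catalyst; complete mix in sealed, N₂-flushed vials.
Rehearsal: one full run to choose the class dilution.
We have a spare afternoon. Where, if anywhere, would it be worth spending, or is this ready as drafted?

With only 3.5% hydrogen, my first concern is whether there is enough driving force. At pH 7.5 and 30 °C, the hydrogen couple sits near −450 mV under one atmosphere, and the lower partial pressure raises it by about 44 mV, to roughly −407 mV. Benzyl viologen's first reduction is near −360 mV, so equilibrium favors converting most of the dye to the violet radical. Even a tenth of that conversion would be plainly visible. The reaction releases at most about 1 mM protons, which 50 mM phosphate will easily absorb.

Supply is the next question. Dissolved hydrogen will be only around 25 µM, but each well needs just 0.1 µmol for complete one-electron reduction, and the chamber is an enormous reservoir by comparison. Shaking a shallow well for 150 minutes should deliver plenty for a strong color. Gas transfer might make the higher platinum concentrations look alike, and the absorbance may exceed the reader's range, but neither affects a yes/no result.

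Oxygen would reoxidize the radical and cause a lag. Overnight equilibration deals with most of what the plastic and solutions hold, and even 20 µL of air-saturated platinum stock would bring in only about 5 nmol, against 200 nmol of dye and a continuing hydrogen supply. The colloid could be sluggish because of its stabilizer, but the rehearsal spans the stock and three dilutions, so that would show up before any student saw it.

Could color appear for the wrong reason? A commercial colloid might contain residual reductant, but that would also color the complete mix under nitrogen. Those vials are flushed and sealed, so they test hydrogen dependence despite the chamber atmosphere. The wells without catalyst establish the need for platinum, and the titanium citrate reference shows what reduced dye looks like.

Every plausible failure I can identify is either excluded by the numbers or would be revealed by the run already scheduled. This is ready as drafted, and I would keep the afternoon free and let the rehearsal choose the dilution.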